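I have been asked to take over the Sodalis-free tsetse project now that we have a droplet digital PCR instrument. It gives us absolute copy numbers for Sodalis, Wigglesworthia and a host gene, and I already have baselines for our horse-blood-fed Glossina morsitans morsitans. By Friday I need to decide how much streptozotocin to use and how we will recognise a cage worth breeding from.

Ordinarily I would pick whichever dose removes Sodalis and spares Wigglesworthia, but that could select sterile flies. Between 2.5 and 20 µg/ml, the ovaries waste away and deposition ends after cycle one while Wigglesworthia stays normal. Counting droplets precisely cannot reveal that damage.

I will therefore feed 0.5 µg/ml continuously from emergence and look for clearance in the offspring. My fertility check will be larvae per surviving female against untreated cages, through cycle two at least. With only one colony behind this dose, I want those counts myself.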